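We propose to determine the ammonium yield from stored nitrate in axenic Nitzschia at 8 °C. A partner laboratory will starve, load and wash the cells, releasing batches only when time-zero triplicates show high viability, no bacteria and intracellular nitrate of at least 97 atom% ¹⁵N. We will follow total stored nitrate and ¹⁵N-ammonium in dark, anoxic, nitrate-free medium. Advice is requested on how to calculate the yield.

Any calculation here will relate an isotope-specific product to the loss of a pool measured without regard to isotope. That is misleading when much of the pool predates the labeling. Diatoms can come through starvation and reloading with half their nitrate still unlabeled, in which case half the ammonium made from it goes uncounted.

The release criteria exclude that case. The 97 atom% is measured on the intracellular nitrate itself, in every batch, at the moment incubation starts. The medium offers no nitrate to dilute it afterward. With labeling this close to complete, the bias is at most about three parts in a hundred, far too little to invent a major sink.

I recommend the ordinary calculation. Divide the increase in excess ¹⁵N-ammonium by the decrease in total stored nitrate over the same interval, and give the replicate uncertainty.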